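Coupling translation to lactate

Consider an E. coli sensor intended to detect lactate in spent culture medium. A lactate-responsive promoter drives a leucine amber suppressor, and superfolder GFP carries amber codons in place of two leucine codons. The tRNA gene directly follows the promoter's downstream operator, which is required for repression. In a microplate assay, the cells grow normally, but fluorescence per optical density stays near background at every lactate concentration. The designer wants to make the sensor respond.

Darkness in both states is what one expects when the operator has become part of the tRNA transcript. The direct fusion relies on RNase P to remove that extra RNA, yet the 5′ extension can leave the suppressor entirely inactive. Deleting the operator would sacrifice repression.

Activity is restored by a hammerhead ribozyme, which cleaves itself even with operator RNA ahead of it. Insert it after the operator, with its 5′ arm complementary to the opening bases of the tRNA. The decisive detail is the junction: cleavage must occur immediately before the first nucleotide of the mature tRNA, so no linker or restriction scar is allowed. Complete the gene with a processable 3′ trailer and a terminator.

Assay the original and revised sensors with and without lactate. Add a constitutively expressed suppressor to establish that the GFP can be read through, and an inactive hammerhead to establish whether recovery depends on cutting.

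It is not known why the host's processing is inadequate, or how widely this extends to other promoters and tRNAs. A native leader has not been tested as a substitute.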